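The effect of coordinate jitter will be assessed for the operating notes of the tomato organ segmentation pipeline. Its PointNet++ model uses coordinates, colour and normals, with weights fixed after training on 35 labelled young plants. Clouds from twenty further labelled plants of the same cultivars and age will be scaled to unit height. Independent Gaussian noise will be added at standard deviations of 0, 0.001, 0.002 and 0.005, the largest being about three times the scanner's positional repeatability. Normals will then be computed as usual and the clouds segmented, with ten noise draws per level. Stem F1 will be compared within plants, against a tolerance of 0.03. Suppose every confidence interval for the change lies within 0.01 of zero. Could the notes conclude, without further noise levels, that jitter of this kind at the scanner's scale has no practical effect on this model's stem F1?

The largest noise level is about three times the scanner's repeatability, which puts the scanner near 0.0017 of plant height. The levels of 0.001 and 0.002 bracket that value, and 0.005 gives a margin above it. A failure hidden between those levels would require performance to fall and recover over a tiny range, which is implausible for random perturbations averaged over many points and draws.

Could the score stay flat because the noise never reaches the features the model relies on? That would be a real concern if normals were carried over from the clean clouds, since they would preserve the original surface geometry. Here they are computed after the noise is added, so both geometric inputs are disturbed. Colour stays intact, but positional jitter should leave it intact. If colour helps the model cope, that is a real property of this model. Scaling comes before the noise, so the stated amplitudes also mean what they should.

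The comparison itself is sound. The weights are fixed and the twenty plants were not used in training, so memorized examples cannot explain the stability. Each plant serves as its own reference, and ten draws reduce the influence of a lucky perturbation, with the plant remaining the unit of comparison. Scoring stems specifically prevents the far more numerous leaf points from concealing damage. Too little data would tend to give wide intervals, whereas intervals within 0.01 of zero exclude an average change anywhere near the tolerance of 0.03.

Real scans can also suffer from occlusion, misregistration and spatially correlated errors, and older plants may behave differently. The proposed statement is confined to jitter of this kind, however, and further Gaussian levels would say nothing about those other problems.

I would be confident in writing the conclusion without more levels. For these cultivars at this age, independent Gaussian jitter at the scanner's scale has no practical effect on this model's stem F1.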